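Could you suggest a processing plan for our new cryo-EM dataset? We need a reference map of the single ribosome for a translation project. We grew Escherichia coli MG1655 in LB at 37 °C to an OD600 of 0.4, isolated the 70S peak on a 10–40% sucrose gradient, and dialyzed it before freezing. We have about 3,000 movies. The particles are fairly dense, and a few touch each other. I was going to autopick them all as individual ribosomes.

The standard approach treats a 70S fraction as monomers, and its weakness is that it can overlook true dimers in bacteria with long-form hibernation promoting factor (HPF). There, a ribosome carrying an HPF dimer can probably catch a second ribosome after fractionation.

Your cells are E. coli, however, which has no long HPF. It builds 100S particles using ribosome modulation factor and short HPF, mainly when growth stops. Your ribosomes lack that spare binding domain, and occasional touching is expected on a dense grid. Go ahead as you intended.

1. Correct beam-induced motion, estimate the contrast transfer function, and reject poor micrographs.
2. Autopick individual ribosomes with a diameter of about 250 Å, and inspect the picks on several images.
3. Remove ice and debris by 2D classification.
4. Generate an initial model, then use 3D classification to separate free 50S subunits and different 70S states.
5. Refine the class you want, and assess resolution using independent half-maps.

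You do not need a deletion strain or a separate search for dimers.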